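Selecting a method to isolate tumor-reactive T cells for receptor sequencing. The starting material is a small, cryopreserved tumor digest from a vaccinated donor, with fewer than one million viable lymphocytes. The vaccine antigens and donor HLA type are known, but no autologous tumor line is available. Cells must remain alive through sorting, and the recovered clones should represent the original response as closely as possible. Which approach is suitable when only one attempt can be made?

Sort directly with peptide-HLA multimers and go straight into paired single-cell TCR sequencing. This avoids expansion, which skews clone frequencies, and captures exhausted cells that activation assays miss. Multimers can in turn miss cells with sparse or low-affinity receptors, particularly against self antigens, so sequence the negative fraction too.

1. Rehearse on the donor's blood or PBMCs spiked with known specific cells, validating the multimers and sort recovery. Good staining in blood doesn't guarantee it in tumor.
2. Thaw into warm medium with DNase and rest for about an hour. Skip gradients to limit losses.
3. Treat with 50 nM dasatinib for 30 minutes at 37°C to improve staining of low-affinity receptors.
4. Stain with each multimer in both PE and APC, then add CD8, CD39, PD-1, a viability dye and a dump channel. Choose a multimer-compatible CD8 clone.
5. Index sort double-positive cells, including dim ones, through a 100 µm nozzle into lysis plates if you expect hundreds. For thousands, use droplet-based 5′ sequencing.
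6. Collect the remaining CD8 cells and sequence them too, since the CD39-positive, PD-1-positive fraction is enriched for other tumor specificities and may hold missed vaccine clones. To check, test its most expanded receptors against the vaccine peptides.

If you know the antigens but not the minimal epitopes, or need CD4 cells too, stimulate the digest with overlapping peptides for 18 to 24 hours and sort on CD137 or OX40 instead. That favors cells still able to respond.

Either way, confirm tumor reactivity by expressing the leading receptors and testing them against HLA-matched cells that naturally process the antigen.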